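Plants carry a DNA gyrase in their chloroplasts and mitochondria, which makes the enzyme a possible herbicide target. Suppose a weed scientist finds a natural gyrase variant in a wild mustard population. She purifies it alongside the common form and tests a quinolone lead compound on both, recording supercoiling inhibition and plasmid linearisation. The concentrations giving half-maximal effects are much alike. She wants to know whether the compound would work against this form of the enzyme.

A poison acts by accumulating broken DNA, so the deciding quantity is how much breakage it can produce. The cleavage midpoint, CC50, refers to each enzyme's own maximum and can stay put, or fall, while that maximum collapses. The catalytic IC50 offers no safeguard, since a compound may stop supercoiling while trapping few complexes.

Confirm that both preparations are active without drug, then titrate to saturation at equal enzyme and DNA concentrations. Record linear plasmid as a percentage of input, and fit:

cleavage = baseline + A × c^h/(CC50^h + c^h)

Here c is concentration, h is the Hill slope, and A is the rise above that enzyme's drug-free baseline. Divide the variant's A by that of the common form, estimating uncertainty from replicates.

Sensitivity requires retained height and retained potency. A severalfold loss of height, or a clearly raised CC50, supports biochemical resistance. No cutoff is validated, so describe modest losses as partial responses. Experience comes from a few bacterial enzymes, and the plant result should be checked in otherwise identical seedlings.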